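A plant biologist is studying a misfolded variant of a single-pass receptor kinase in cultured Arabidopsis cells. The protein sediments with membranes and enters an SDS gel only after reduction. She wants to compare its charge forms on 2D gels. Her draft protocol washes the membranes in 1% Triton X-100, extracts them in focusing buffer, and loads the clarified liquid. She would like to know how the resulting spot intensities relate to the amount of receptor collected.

The telling detail is that these disulfide-linked chains have membrane anchors. Its importance follows from how a spot forms.

Extraction divides the receptor into dissolved material, S, and pellet, P. Only S is loaded, so the spots represent at most the fraction R = S/(S + P).

Triton can enlarge anchored aggregates, probably by exposing transmembrane segments that then stick together. Enlarged aggregates resist focusing buffer, so P rises, R falls, and abundant receptor looks scarce.

It follows that the membranes should first meet detergent when denaturants and reductant are also present. Lyse without detergent, preclear for 5 minutes at 800 × g, and sediment cold for 45 minutes at 16,000 × g. Omit the wash. Disperse directly in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT, allow an hour at room temperature, and centrifuge again at 20°C.

Measure S and P by immunoblotting equivalent portions, after boiling the pellet in 4% SDS with DTT. This reasoning rests on qualitative yeast observations, so determine R with and without washing in Arabidopsis.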